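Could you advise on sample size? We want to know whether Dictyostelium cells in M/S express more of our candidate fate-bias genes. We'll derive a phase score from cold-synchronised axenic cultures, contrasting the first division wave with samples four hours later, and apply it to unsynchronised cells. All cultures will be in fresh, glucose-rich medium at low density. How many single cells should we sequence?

One would normally worry that glucose-deprived cells can express M/S genes while apparently stalled, but yours will be well fed.

Your calculation depends more on how the groups get their names, which come from a visible event in cells just released from stress. RNA tends to anticipate such events, and the first round after a stress may not follow the normal program. A score trained on that moment can measure a different state altogether, however many cells you apply it to.

Your first wave comes at 2–3 hours, and by 3 hours G2 growth genes are at their height. Four hours later, in your reference, the usual M/S markers are peaking. A fate gene that really belongs to growing G2 cells could thus be assigned to M/S, with an excellent p-value.

Build the score from the run-up to the second division. The first is more synchronous, but reflects unperturbed M/S poorly, probably because of the chilling. Collect hourly for about 10 hours, set aside 0–2, and select genes peaking at 5–7 hours that are significantly above their level at 3. The evidence for those hours is slim, so confirm them by overlap with cluster markers from unsynchronised cells, and validate with a PCNA reporter if you can.

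Then size the experiment on roughly 30% of cells scoring high, probably including some in late G2. If your power calculation calls for 300 high scorers, sequence about 1,000 usable cells, and classify them with the 5–7 versus 3-hour signature.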